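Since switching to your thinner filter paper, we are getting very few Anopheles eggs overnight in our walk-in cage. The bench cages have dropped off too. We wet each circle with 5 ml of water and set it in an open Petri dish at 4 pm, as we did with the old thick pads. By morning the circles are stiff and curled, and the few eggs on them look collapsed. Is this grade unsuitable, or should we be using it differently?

The grade is probably fine, but it is drying out overnight. Thin paper holds much less water than a thick pad, and stiff circles with collapsed eggs in both cage types fit that well. Females avoid laying on dry surfaces, and fresh Anopheles eggs quickly shrivel on them.

Give the paper a reservoir:

1. Put about 1 cm of cotton wool or clean sponge in the dish and saturate it with your usual water, roughly 30 to 40 ml for a 9 cm dish.
2. Press the circle on top so that it glistens with a thin film of water.
3. Keep dishes away from fans and vents, and set them out as near lights-off as is practical. Use a wider, deeper dish in the walk-in if it is draughty.

Tonight, put one of these beside a dish prepared your current way in a cage of gravid females. If the reservoir dish stays wet and collects plump eggs, you have your answer. If it dries too, line the wall of a cup with the paper, dipping into 1 to 2 cm of water, and check that humidity is around 75 to 80%.

If it stays wet but eggs remain scarce, compare it with an equally wet old pad. Better laying on the pad justifies switching back, while poor laying on both points to blood feeding or mating.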